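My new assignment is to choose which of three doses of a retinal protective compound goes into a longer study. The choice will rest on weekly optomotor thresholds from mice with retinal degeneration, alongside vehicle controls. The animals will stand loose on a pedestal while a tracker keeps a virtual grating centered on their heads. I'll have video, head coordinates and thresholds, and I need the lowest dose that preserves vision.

The standard move is to recenter as fast as the tracker allows, but that risks disturbing the very behavior my dose ranking rests on. Overly quick shifts make mice look agitated, and sometimes mouse and cylinder keep setting each other off. That's known from one four-monitor rig with young male C57BL/6J mice, so in our visually impaired animals it's something to watch for. Whether it alters thresholds is unsettled. The speed itself probably startles them, though tracking glitches could be to blame.

Before baseline, I'll put a moving average on the position that places the cylinder, leaving rotation and scoring angles alone. Recordings can't react, so I'll tune on live animals, logging head and center and widening the window until shifts and jerks stop chaining. Twenty frames is a workable candidate, subject to our frame rate and their behavior.

Offset over screen distance gives the rough ceiling on spatial frequency error, so 6 mm at 200 mm costs about 3%. I'll lock the shortest sufficient window for every dose, the controls and every week.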